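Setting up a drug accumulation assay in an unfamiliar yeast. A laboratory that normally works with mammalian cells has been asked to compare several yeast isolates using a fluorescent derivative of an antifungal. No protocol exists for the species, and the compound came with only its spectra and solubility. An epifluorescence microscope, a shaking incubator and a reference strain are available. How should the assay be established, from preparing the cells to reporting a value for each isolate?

Establish conditions with the reference strain first, checking it is susceptible. Grow it to mid-log phase in YPD, at 30 °C if tolerated, and stain at OD 0.5. Compare YPD, synthetic medium with 2% glucose, and PBS with and without glucose, ideally including a high-efflux strain. Some tagged azoles leave even susceptible Candida dark in buffer, probably because accumulation needs growth, though your system may differ. Try 1, 5 and 10 µM probe for 15 to 120 minutes, keeping solvent at or below 1%. Choose the lowest clearly detectable dose while cells still exclude a viability dye, before any late surge suggesting drug damage.

Wash twice in ice-cold buffer and image promptly with fixed, unsaturated settings. Outline at least 100 live cells per sample in brightfield, so dim ones count, and subtract background and each isolate's unstained autofluorescence.

Report each isolate's median intensity relative to the clearly labelled same-day reference, showing three independent days and their geometric mean. If washing loses the signal, image unwashed cells with local background subtraction.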